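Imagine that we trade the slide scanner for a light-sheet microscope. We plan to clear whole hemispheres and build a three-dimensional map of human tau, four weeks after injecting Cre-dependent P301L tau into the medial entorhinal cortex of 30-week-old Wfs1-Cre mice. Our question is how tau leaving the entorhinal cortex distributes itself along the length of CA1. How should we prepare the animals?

Ordinarily, you would aim anywhere in the medial entorhinal cortex and count on Cre to pick the pathway, but Cre alone will not keep tau out of the dentate gyrus. The reasoning is tempting, since Wfs1 neurons in layer II project to CA1, while reelin-positive stellate cells supply the dentate. Yet lower the needle to DV −3.7 millimeters and you get dentate tau with a fainter CA1. Stop at −3.3 and you get strong CA1 labeling with the dentate largely spared. A better microscope cannot undo those 400 microns.

So begin with a few mice at each depth, at AP −4.85 and ML +3.45 from bregma. Include a reporter, and give 700 nanoliters of AAV2/6-Flex-P301L tau at about 3.3 × 10^11 genome copies per milliliter. Wait four weeks. Whether the preference lasts longer is an open question.

Next, section these pilot brains and stain for Wfs1, reelin and human tau, using HT7. Judge CA1 against the dentate. You should also expect tau in the subiculum, cortex and thalamus, so don't reject a brain for that.

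Then ask whether the CA1 cells received their tau or made it, because they express Cre too. Use in situ hybridization for human MAPT mRNA. You want clear signal at the injection site, and message in only around one tau-positive CA1 cell in twenty. That supports transfer for the majority, though it does nothing to remove the rest from your map.

Finally, if the dentate lights up, go back to the entorhinal source cells. Are they Wfs1-positive? Look for an overly ventral placement and correct it if you find one. Are they Wfs1-negative? Stop and verify the driver and vector.

When CA1 is labeled, the dentate is mostly dark and CA1 message is scarce, inject your light-sheet cohort at −3.3.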